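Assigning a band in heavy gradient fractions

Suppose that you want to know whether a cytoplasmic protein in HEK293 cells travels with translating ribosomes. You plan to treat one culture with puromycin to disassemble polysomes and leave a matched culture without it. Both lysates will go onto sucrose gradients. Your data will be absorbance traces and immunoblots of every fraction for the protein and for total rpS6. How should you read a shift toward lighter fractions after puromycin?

A hasty report would call the protein polysome-associated just because it sediments deep in the gradient, although other large particles sediment there too. The puromycin sample helps to separate these possibilities.

Translation inhibitors can mislead when the readout is proximity ligation. For one RNA-binding protein in HeLa cells, strong cycloheximide, emetine and puromycin all reduce the dots formed with phospho-rpS6. Fewer dots alone cannot distinguish departure from the ribosome from a scarcer or less accessible antibody target. Here, however, you will follow the protein's position directly in gradient fractions, and taking polysomes apart is the purpose of the drug. The usual control is sound.

1. Harvest the two cultures in parallel, keep the lysates cold and free of RNase, and load equal amounts on matching gradients.
2. Inspect the absorbance traces. Puromycin should shrink the polysome peaks and increase the material in the monosome and subunit region. If it does not, repeat the treatment before interpreting the protein's behavior.
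3. Blot equal volumes of all fractions, including those at the top, so that displaced protein is accounted for.
4. Confirm that total rpS6 moves out of the heavy fractions along with the absorbance.
5. For each gradient, divide the protein's signal in the polysome fractions by its signal summed over all fractions. This share describes its distribution even if overall recovery differs.
6. Compare the shares in independent preparations. A protein that moves to lighter fractions as polysomes collapse behaves as a polysome partner should. One that stays heavy may belong to another particle.

The result concerns disassembly, so it does not tell you what stalling ribosomes would do. Go ahead with puromycin as planned, and if the protein shifts along with the ribosomes, report a puromycin-sensitive association with polysomes.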